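When two substances give a signal in the same place, the familiar one usually gets credit for both.

Magnetic resonance spectroscopy offers an example. A peak attributed to myo-inositol in brain also appears in mouse lumbar spinal cord, where it probably comes mostly from glycine, which resonates almost identically. Keeping the brain's label overstates myo-inositol and can suggest a reaction of glial cells. Position narrows the candidates without choosing among them.

**Exercise**

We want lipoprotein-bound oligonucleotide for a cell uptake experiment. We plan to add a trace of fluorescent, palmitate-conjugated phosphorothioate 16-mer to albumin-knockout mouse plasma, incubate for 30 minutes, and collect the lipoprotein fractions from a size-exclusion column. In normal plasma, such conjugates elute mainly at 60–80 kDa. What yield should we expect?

**Solution**

Expecting a good yield assumes that a peak known only by its position has one owner. Yet any neighbour sharing that position keeps signalling when the presumed owner is gone. Here albumin is the conventional assignment, like myo-inositol, and other proteins of similar size are the overlooked glycine. Forgetting them inflates the predicted yield.

Expect little lipoprotein-bound material. Without albumin, this conjugate stays mainly at 60–80 kDa, although the evidence covers only one compound. A plausible but unconfirmed carrier is histidine-rich glycoprotein (HRG), which binds the oligonucleotide tightly even without palmitate.

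Rank every carrier by concentration divided by dissociation constant. Illustrative values are 1,800 for albumin, a few hundred for HRG, 30 for HDL and 25 for LDL. Strike out albumin, and HRG still outweighs both lipoproteins together. For your preparation, try loading isolated lipoproteins directly, and assign the plasma peak only after selective depletion and add-back.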